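Marking mutant cells green is supposed to let fly geneticists pick them out in an ovary. I read that in older egg chambers normal cells can turn green too, probably because the marker's activator overwhelms its repressor. Counting them makes a strong defect look patchy.

What I take from this is that intruders in a marked group dilute whatever distinguishes it.

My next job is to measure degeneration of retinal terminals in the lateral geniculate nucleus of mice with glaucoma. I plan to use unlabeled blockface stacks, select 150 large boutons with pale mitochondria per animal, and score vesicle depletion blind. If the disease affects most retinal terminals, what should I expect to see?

I too am trusting one sign to define a group, so unaffected outsiders could weaken my effect. Pallor is my green, and my normal cells would be F2 boutons, the dendritic terminals of local interneurons. I might see a healthy-looking subset and mistake it for resistant retinal input. Other labs' findings are mixed, so I must check.

Large and pale doesn't prove retinal, since F2 boutons can be both. I'll drop the size cutoff, search each candidate's whole surface for incoming synapses, and trace its parent. Any that receives synapses or springs from an interneuron dendrite comes out. I'll then report depletion with and without the unresolved cases.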